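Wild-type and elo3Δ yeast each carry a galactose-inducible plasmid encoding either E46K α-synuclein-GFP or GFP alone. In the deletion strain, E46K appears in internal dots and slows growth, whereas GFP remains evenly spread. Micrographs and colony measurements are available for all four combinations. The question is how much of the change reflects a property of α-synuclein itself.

These data arise from two possible contributions: being α-synuclein, and being an abundant membrane-targeted protein in cells with disturbed sphingolipids. The second alone can produce dots and impair growth. Soluble GFP has neither, so comparing against it lumps them together.

Separating them requires a control with only the second. Append Ras2's last nine residues to GFP's C terminus and express it at matching abundance. For each construct, calculate R = mutant growth / wild-type growth. Only a fall in R below anchored GFP's value, or dots beyond its level, can suggest specificity.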